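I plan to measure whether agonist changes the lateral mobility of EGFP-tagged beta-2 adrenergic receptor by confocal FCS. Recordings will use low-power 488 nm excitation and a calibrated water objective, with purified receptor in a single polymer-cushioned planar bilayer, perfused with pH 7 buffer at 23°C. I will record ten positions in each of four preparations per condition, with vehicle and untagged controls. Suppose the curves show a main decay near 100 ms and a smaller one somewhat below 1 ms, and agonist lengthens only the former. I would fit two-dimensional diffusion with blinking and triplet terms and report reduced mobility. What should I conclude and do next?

With a beam waist around 0.2 µm, my 100 ms decay implies a diffusion coefficient near 0.1 µm²/s, which is slow but believable for a receptor in a cushioned bilayer. The fast component is far too quick for membrane diffusion and fits EGFP protonation blinking at pH 7. Free EGFP could appear there too, but perfusion should remove it, and this component does not respond to agonist anyway.

I am less sure that the slow decay measures only transit. Each EGFP spends a long time in the beam, so even low power might bleach it before it leaves. Bleaching would then shorten the apparent diffusion time while still allowing a good fit, and replenishment could keep the intensity looking steady. My blinking and triplet terms would not account for this. If bleaching is equal in both conditions, I would probably underestimate a real slowing. If the agonist changes photostability, as a redox-active catecholamine conceivably could, I might see slowing where there is none. Neither vehicle nor untagged receptor tests that, and unchanged blinking says little about bleaching.

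Endocytosis and cytoskeletal trapping cannot explain the result in a purified system. Membrane undulation should be suppressed by the support, and focus drift or perfusion artefacts should affect vehicle equally. Bilayers do vary, so the evidence rests on my four preparations per condition, with positions as subsamples.

For now I will conclude that agonist lengthens the apparent residence time. Next I will record both conditions at roughly a quarter, half, one and two times my present power, using fresh positions and longer acquisitions at the dim settings, and plot the slow decay rate against power. If the difference persists on extrapolation to zero power, I will report reduced mobility from those intercepts. If the conditions converge, I will treat the effect as photophysical.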